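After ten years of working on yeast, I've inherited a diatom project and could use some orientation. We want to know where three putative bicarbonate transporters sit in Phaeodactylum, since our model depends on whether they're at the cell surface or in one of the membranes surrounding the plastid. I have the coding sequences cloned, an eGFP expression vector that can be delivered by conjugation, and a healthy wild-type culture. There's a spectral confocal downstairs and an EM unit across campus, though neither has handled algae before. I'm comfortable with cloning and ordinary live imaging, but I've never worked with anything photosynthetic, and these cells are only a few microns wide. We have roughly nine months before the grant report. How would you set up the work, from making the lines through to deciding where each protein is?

I'd use confocal imaging to separate surface from plastid, then split GFP to narrow down the membrane. The plastid's four membranes are too close to resolve optically, and the outermost is continuous with the ER and nuclear envelope.

1. In month one, check the gene models for complete N termini, and run SignalP and ASAFind for bipartite targeting sequences. Tag the C termini, and build cytosolic, plasma membrane, ER and periplastid reference constructs.
2. In months two and three, conjugate and select, typically on 50 to 100 µg/ml zeocin with half-strength seawater medium. Colonies take two to three weeks. Screen about a dozen per construct, keep three modest expressers under selection, and check fusion size by western blot.
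3. By month five, image exponentially growing cells on seawater agarose pads with a 63x or 100x objective. Excite at 488 nm, collecting GFP at 500 to 530 nm and chlorophyll at 660 to 720 nm. Always bring wild type at identical settings, since stressed cells can fluoresce green. Surface proteins outline the cell, while outermost plastid membrane proteins usually also ring the nucleus. Autofluorescence can give leaf chloroplasts a green rim at these settings and may do the same in diatoms. Before assigning a plastid membrane, confirm that any rim is GFP by spectral unmixing, with your cytosolic GFP line and wild-type plastids as references.
4. In months six to eight, pair GFP11-tagged plastid candidates with GFP1-10 in the cytosol, ER lumen, periplastid space or stroma. This reveals which compartment the tag faces.

Approach the EM unit now about anti-GFP immunogold as a fallback, although it rarely distinguishes adjacent membranes. Compare air and high CO2 too, and confirm key results with native promoters, since overexpression can strand proteins in the ER.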